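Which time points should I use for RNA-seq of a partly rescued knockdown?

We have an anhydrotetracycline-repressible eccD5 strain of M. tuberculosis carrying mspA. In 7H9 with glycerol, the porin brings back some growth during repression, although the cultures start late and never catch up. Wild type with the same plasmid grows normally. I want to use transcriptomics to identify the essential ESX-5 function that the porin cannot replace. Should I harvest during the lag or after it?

Change the medium before choosing time points, or you may just sequence a metal stress response. The copper and zinc in 7H9 can each inhibit this strain, so dropping copper alone is insufficient. Wild type with MspA tolerates both and cannot warn you.

Mix, per litre, 2.5 g Na₂HPO₄, 1 g KH₂PO₄, 0.5 g each of monosodium glutamate and ammonium sulfate, 50 mg MgSO₄·7H₂O, 1 mg pyridoxine hydrochloride, and 0.5 mg each of biotin and CaCl₂. Add 0.5% glycerol and 0.01% tyloxapol, leaving out copper, zinc, iron, albumin and Tween. Everything will grow more slowly. Iron is tolerated, so restore 40 mg/L ferric ammonium citrate if you need more biomass.

Repeat the curves with porin and empty vector, both repressed and unrepressed. If the repressed porin strain now matches the unrepressed controls while the repressed vector strain stalls, there is no residual growth defect to profile. Harvest at matched exponential densities to study depletion itself.

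This sensitivity is known from only one conditional strain, so check yours by adding each metal back separately.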